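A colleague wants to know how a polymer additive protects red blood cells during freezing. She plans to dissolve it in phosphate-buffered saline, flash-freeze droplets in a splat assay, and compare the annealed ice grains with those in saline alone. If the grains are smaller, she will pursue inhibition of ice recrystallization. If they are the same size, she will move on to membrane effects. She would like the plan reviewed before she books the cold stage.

Add two groups that contain cells, and compare additive plus cells against buffer plus cells. An additive can look inactive in saline and still restrain ice growth in a cell suspension. Sodium hyaluronate of about 136 kDa does this with 8% sheep red cells: together they give grains about 40% smaller than buffer, although neither has an obvious effect alone. The present plan would discard the mechanism for such an additive.

Whether her polymer behaves this way needs its own test, as follows.

1. Prepare buffer, additive in buffer, cells in buffer, and additive plus cells, with at least three independent replicates of each.
2. Match the dose and cell density to the freezing protocol. For hyaluronate, the recipe is 1 mg/mL in phosphate-buffered saline, with 400 μL of washed red cells added to 5 mL in both cell groups.
3. Run a known inhibitor with and without cells. Cells could obscure a difference, so a negative result counts only if this control works both ways.
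4. Drop 6 μL from about 1.5 m onto a slide at −78 °C, then hold it at −8 °C for 20 minutes.
5. Average the sizes of the ten largest grains per field. Compare the two cell groups with each other, and do the same for the cell-free pair.

If the polymer reduces grain size only or mainly with cells, she should keep inhibition as a candidate and include cells in later assays, with separate work to learn whether it improves survival. If it inhibits equally in both pairs, the cell-free assay will serve from then on. If it does nothing in either pair and the controls work, she should go on to the membrane experiments.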